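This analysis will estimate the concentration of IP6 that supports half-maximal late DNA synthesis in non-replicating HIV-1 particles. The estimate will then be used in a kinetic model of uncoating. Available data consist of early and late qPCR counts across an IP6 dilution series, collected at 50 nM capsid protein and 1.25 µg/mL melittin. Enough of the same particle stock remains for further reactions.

Validate the melittin dose before fitting any curve. Below roughly 2.5 µg/mL, late synthesis can proceed without added IP6, possibly through protection by residual membrane, so the existing series may understate the requirement. Because support for this effect is only qualitative, we will test 1–20 µg/mL, including the suggested starting dose of 10, with zero or 40 µM IP6 and no-dNTP controls. We will select a dose combining strong supplemented yield with a high, plateaued ratio of supplemented to unsupplemented late copies, then repeat and fit the IP6 series there.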